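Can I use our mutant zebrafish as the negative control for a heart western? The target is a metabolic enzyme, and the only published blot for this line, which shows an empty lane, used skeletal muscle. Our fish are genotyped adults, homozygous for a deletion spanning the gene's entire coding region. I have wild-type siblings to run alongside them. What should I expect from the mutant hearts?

The usual approach is to carry a published blank over to a new tissue, which can fail when the mutation merely weakens a splice site. Those alleles retain their coding exons, so another cell type may still make protein. Your fish, however, lack the whole coding region, and no change in splicing can restore it. Go ahead with them as the negative control and expect no specific band. Load equal amounts of mutant and sibling heart lysate, confirm loading, and read any mutant band as probable cross-reactivity.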